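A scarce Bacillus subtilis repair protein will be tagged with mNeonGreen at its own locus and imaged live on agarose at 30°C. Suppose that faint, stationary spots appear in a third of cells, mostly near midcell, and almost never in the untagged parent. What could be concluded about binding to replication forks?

Model answer: Binding would remain undetermined. The control lacks the whole construct, and such comparisons credit one component with whatever any similar material would do. In flies, an overexpressed clock-cell protein can seem to shift daily activity specifically, until unrelated proteins do likewise.

Here the repair protein could be credited with its tag's spots. In E. coli, unfused fluorophore can give stationary, fork-like foci in about 30% of cells. Labs disagree, so in Bacillus this is a suspicion to check.

Express mNeonGreen alone from the same transcription and translation signals, and require a reproducible excess over it. Fork association also requires that excess to fall in non-replicating cells. Use replisome subunits of known copy number to establish the detection limit.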